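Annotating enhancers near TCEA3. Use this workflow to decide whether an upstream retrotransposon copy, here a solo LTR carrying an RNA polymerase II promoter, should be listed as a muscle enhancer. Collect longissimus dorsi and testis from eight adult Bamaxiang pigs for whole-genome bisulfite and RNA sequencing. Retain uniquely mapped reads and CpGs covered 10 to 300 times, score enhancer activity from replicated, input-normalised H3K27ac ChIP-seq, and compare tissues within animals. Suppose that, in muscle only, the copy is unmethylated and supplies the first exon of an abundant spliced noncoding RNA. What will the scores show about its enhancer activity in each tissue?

I'll start with the sizes. A solo LTR is roughly 300 to 1,000 bases long, and ChIP fragments are around 200 to 500. An active polymerase II promoter carries H3K27ac across neighbouring nucleosomes, typically over one or two kilobases. That footprint covers the whole element, so I can't resolve an enhancer signal within it.

Is promoter activity substantial here? Enhancers often make transcripts, but those are mostly scarce, short-lived and unspliced. This copy supplies the first exon of an abundant spliced RNA, so it is a working promoter in muscle. Such promoters commonly carry as much H3K27ac as enhancers, or more, enough to explain the entire peak. Hypomethylation fits either role, and input normalisation and within-animal comparisons preserve the ambiguity.

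I also wonder whether unique mapping could erase the peak. A very young copy might lose internal reads, but acetylation extends into unique flanks, and the methylation and first exon have already been assigned here. That seems minor.

I therefore expect a high score in muscle and a low one in testis, but that contrast would appear even if the copy enhanced nothing. It establishes no muscle enhancer activity, and testis simply shows no sign of an active element. I would list it as a muscle-active LTR promoter of a noncoding RNA, with enhancer function untested. H3K4me3 versus H3K4me1 and CAGE would refine that classification. An enhancer listing needs functional evidence, such as orientation-independent reporter activation and reduced TCEA3 expression after deleting the copy, but not after merely terminating its transcript.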